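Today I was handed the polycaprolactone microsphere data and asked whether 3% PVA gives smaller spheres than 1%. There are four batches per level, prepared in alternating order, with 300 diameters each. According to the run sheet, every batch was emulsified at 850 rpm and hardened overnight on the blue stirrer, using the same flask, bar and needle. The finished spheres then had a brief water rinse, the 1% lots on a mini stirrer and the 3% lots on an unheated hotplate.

I will compare the PVA levels using one mean diameter per batch, which gives me four independent values on each side. Treating thousands of spheres as separate replicates would make the answer look far more certain than it is.

Would the equipment complicate that comparison? It would if the two recipes had been emulsified on different stirrers, because equal settings can break droplets to different sizes. Here, every emulsion was formed and hardened on the blue stirrer. The other two plates only rinsed solid spheres whose diameters were already set. I therefore have no reason to add a stirrer term or request new batches.

I will log the eight means, run Welch's t-test, and convert the difference and its 95% interval back into a ratio of 3% to 1%. I will also plot the batch means and check the micrographs, since low PVA can leave rough particles. If the whole interval falls below one, my reply will be that the higher PVA level gives smaller spheres in this setup.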